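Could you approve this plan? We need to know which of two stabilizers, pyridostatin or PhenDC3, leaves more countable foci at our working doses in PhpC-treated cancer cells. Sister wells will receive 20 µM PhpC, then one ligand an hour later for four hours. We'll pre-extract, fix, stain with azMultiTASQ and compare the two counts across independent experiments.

There is a pretreatment here that could move the measurement by itself, and such shifts get mistaken for altered responses when only one side of a comparison carries them. With your stain, PhpC alone can raise foci counts, especially cytoplasmic ones, for reasons unknown. Someone testing destabilization could therefore miss it by comparing ligand with and without PhpC, and would need to measure the rise over PhpC alone.

Your two groups, though, share the same pretreatment, and you ask only which finishes higher. Subtracting a common baseline, or dividing by it, cannot change their order. Go ahead with the two conditions, use the same thresholds for both, and compare their counts directly, paired by experiment.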